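Dear student,

Faecal culture is meant to tell us whether a bacterium still lives in a mouse's gut. Yet cultures can stay negative for weeks while it persists inside, for unknown reasons. To be counted, it must also be shed.

Similarly, an engineered Gs-coupled receptor in mouse hunger neurons can drive days of eating without detectably raising c-fos, the customary stain for activation. That too is unexplained, but both methods wait for a second event that needn't come. Now consider your plan.

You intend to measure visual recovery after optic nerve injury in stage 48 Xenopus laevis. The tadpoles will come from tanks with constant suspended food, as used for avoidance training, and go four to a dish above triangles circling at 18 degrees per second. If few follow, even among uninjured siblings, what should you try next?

Your score also awaits a second event, and wherever that fails, real successes go uncounted. Restored sight is your hidden bacterium or working receptor, and swimming is your shedding or stain. Full tadpoles probably swim too little to show a direction, so you could overlook real recovery.

Those other workers must measure something else, but you may only need to change mealtimes. Before adjusting the triangles, put all groups in clean medium without food for 24 hours, test them unfed, and feed straight afterward. Constant food belongs with avoidance training. This advice rests on experience alone, so check first that most uninjured siblings swim and remain healthy after the fast.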